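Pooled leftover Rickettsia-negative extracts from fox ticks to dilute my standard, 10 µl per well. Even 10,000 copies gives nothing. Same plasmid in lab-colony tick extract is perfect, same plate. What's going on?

Your fox tick pool is almost certainly inhibiting the PCR, since the colony extract shows that the plasmid and assay work. At 10 µl, column-purified extracts of ticks taken from hosts can block a reaction completely while unfed colony ticks amplify normally. Fed ticks bring in haem and host DNA, but even flat ones can inhibit. Ethanol or lysis buffer carryover is the next suspect, and one bad extract can spoil a pool. Less likely, nucleases in crude extracts have degraded the plasmid.

Add 10,000 copies directly to wells containing 10 µl of pool, neat and diluted 1:5, 1:10 and 1:100, with water and colony extract for comparison. Recovery on dilution confirms inhibition, and each dilution can be judged by whether its Cq comes within about one cycle of the water control. If the freshly spiked neat pool works, suspect degradation in your earlier dilutions and make them fresh in low-EDTA TE with carrier.

For inhibition, drop to 2 µl per 25 µl reaction, in duplicate, or the least dilution that restores the Cq. If that costs too much sensitivity, add BSA at about 0.4 µg/µl, use an inhibitor-tolerant mix or repurify the extracts. In future, extract less tissue from fed ticks and dry spin the columns.

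Those extracts may not really be Rickettsia-negative, even if a control target amplified, since targets differ in susceptibility. This pattern may not hold for every kit and assay, so spike your plasmid into 40 to 50 individual negatives across feeding stages, at 2, 5 and 10 µl. Count outright failures as well as checking Cq, and choose a volume with none. Retest all negatives screened at a larger volume before reporting prevalence.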